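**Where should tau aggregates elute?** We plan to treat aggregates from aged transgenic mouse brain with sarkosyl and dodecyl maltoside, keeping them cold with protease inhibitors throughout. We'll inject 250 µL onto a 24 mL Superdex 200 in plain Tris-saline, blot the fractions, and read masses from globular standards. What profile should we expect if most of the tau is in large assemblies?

**Best answer.** Degradation is the usual fear with tau, but cold handling and inhibitors should cover that. I'd look instead at the fact that a sticky sample leaves its detergent behind as it enters the column.

Elution reports size only for particles that ignore the matrix. Large ones outrun micelles, and may then cling to the beads until the micelles catch up. So although you'd hope for tau at the void, you might find it much later, and mistake large assemblies for small oligomers.

For tau this is only a suspicion. It comes from rodent prions, where labs' results are mixed. After detergent treatment they can elute near BSA, apparently released by micelles of about 70 kDa, which can dominate light scattering too. Yet protease-resistant particles from late-disease brain mostly sediment at hundreds of kilodaltons to megadaltons. Small oligomers can predominate in early infection or after in vitro amplification, so a late peak proves neither size.

Check yours independently of the column. Collect from before the void until well past the micelles, and repeat with both detergents in the buffer, where earlier elution would suggest adsorption. Then run the load and peak on sucrose velocity gradients beside monomer and size standards, including one gradient with detergent. Call the tau small only if it stays near the top.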